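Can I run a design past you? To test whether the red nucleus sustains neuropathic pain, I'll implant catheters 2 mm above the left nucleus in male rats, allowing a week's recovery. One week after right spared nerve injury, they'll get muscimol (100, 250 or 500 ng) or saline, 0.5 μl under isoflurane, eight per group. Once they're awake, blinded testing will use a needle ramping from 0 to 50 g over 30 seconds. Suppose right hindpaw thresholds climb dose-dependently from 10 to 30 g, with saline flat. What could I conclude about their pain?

I start with what muscimol does besides interrupting any pain signal. It inhibits neurons bearing GABA-A receptors, including the red nucleus cells that give rise to the rubrospinal tract. That tract crosses and facilitates limb flexion, so silencing the left nucleus affects the right hindlimb, whose withdrawal is the readout. These doses are roughly 2 to 9 mM in the injected solution, ample for inactivation, and spread into the adjacent reticular formation could further alter posture and arousal.

How much motor impairment would be needed? The ramp rises at about 1.7 g per second, so 10 to 30 g means withdrawing at 18 seconds instead of 6. A slightly slower reflex would not explain that, and the spinal withdrawal circuit remains intact. But reduced flexor drive or altered weight bearing in an already partly denervated leg could plausibly raise the force needed by much of that amount. It would also be dose-dependent and absent with saline, and blinding would not separate it from analgesia.

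Next I consider the isoflurane, catheter and injected fluid. Residual anaesthetic can raise thresholds, and the implant and volume can disturb tissue, but flat saline values argue against any large effect of these alone. Isoflurane could add to muscimol's sedation just after waking, so I would allow a fixed, full recovery period.

I could conclude that muscimol in or near the red nucleus raises withdrawal thresholds, but I could not conclude that the rats hurt less or that the nucleus sustains their pain. Motor impairment is likely enough to account for some or all of the result. At the same doses and times, I would test right hindlimb placing and ladder walking, and right paw thresholds in sham-operated rats. The left paw is a poor control because the pathway is crossed. I would also add conditioned place preference, tested drug-free, where preference for the muscimol-paired chamber in injured but not sham rats would support pain relief.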